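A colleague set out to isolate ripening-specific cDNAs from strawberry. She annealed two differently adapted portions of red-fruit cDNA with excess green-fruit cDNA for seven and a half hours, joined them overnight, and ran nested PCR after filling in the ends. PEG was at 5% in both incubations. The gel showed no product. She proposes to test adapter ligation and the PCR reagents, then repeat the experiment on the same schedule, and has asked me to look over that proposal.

Her proposal is sound. Unchanged PEG can explain a blank gel when the first hybridization has run past roughly 18 hours, because the depleted single strands then form too few hybrids with both adapters. Hers lasted under 8 hours, a normal length for this buffer, so there is no reason to blame stalled annealing or to add PEG. She should check ligation in both portions, amplify the unsubtracted control to test the enzyme and primers, correct whatever fails, and repeat with the same hybridization conditions.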